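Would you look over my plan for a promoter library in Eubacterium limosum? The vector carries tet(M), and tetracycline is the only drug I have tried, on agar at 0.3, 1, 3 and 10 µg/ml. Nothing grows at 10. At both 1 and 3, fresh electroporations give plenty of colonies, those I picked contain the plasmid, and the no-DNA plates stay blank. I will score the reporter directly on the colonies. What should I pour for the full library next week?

A hasty verdict would call this screen incomplete because it used one antibiotic, one medium and widely spaced doses, and would send you off to do more titrations. Those features matter when a gene appears to give no advantage and is about to be discarded. A related drug, broth or closer steps can then reveal a usable window, as carbenicillin can for ampR in this species.

Your fresh transformations already yield plasmid-bearing colonies at two doses where cells without DNA yield none. That is clean selection on the medium you will use, so go ahead with tetracycline. The empty plates at 10 µg/ml simply mean that the dose exceeds the gene's protection.

Pour the same agar with 2 µg/ml, which lies between your two successful doses. Keep the plates dark and use them fresh, with the same recovery time, plating density and incubation as before. Estimate the number of plates from your pilot colony yield and the coverage you want. Include the usual no-DNA control, check a handful of colonies for inserts, and score the library.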